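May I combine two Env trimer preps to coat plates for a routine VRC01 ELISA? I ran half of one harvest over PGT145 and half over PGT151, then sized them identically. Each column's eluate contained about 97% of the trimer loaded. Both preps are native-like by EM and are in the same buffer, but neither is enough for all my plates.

Yes, go ahead and pool them. Antibody columns can shift binding at remote epitopes when they retain some glycoforms and leave others behind. Yours each recovered nearly all the trimer from the same harvest, so the two tubes hold essentially the same population, and a column comparison is unnecessary.

Mix them gently, measure the concentration by absorbance at 280 nm, and freeze single-use aliquots. Prepare the plates by your usual protocol, with the normal VRC01 standard curve and blanks on each one.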